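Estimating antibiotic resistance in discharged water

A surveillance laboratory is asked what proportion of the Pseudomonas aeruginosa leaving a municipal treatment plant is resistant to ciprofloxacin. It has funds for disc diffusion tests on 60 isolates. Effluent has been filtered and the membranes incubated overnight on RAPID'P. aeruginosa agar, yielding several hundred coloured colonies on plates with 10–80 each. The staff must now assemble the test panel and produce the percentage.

A resistance percentage is meaningful only if the panel represents the right species. Picking the clearest blue or green colonies would fill it mostly with other organisms, which have their own susceptibilities, and would exclude the brown-tinged majority of P. aeruginosa.

Pick across blue, green, brown and mixed colonies without favouring any shade. Allow about 1.5 picks per isolate required, or 90 for this panel. Streak them directly on RAPID'P. aeruginosa agar, up to eight to a plate, and incubate at 41.5 °C for 21 ± 3 hours. Retain those that regrow in a target colour. Growth on a membrane does not guarantee growth on the agar, and roughly a quarter will fail. Nearly all of these are unwanted species, so twelve plates save many wasted identifications.

Identify the survivors by MALDI-TOF, since around one in ten may still be something else. About two thirds of the original picks should prove genuine, but this yield is thinly documented, so adjust it after the first batch. Finally, test the confirmed isolates and report 100 × resistant isolates ÷ confirmed isolates tested.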